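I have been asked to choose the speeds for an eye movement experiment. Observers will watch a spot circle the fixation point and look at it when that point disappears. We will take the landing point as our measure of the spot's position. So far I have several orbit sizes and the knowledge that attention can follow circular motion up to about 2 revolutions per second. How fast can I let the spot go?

My measure depends on saccades, which land well inside the orbit long before attention loses the target. I should therefore start from the lowest gain I can accept, meaning saccade amplitude divided by radius. Gain seems to follow linear speed, and keeping 0.85 allows about 20°/s. For a radius of R degrees, my ceiling is 20/(2πR) revolutions per second, so doubling the orbit halves the rate. The scaling with linear speed is less certain than the undershoot, so I will pilot speeds around each ceiling and keep the short saccades.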